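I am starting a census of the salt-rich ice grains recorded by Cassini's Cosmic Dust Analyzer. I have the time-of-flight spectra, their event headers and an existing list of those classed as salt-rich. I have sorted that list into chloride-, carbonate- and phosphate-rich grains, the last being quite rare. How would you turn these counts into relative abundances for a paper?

Split your counts by trigger mode before dividing anything. When arriving Na⁺ starts a recording, that line is absent. Chloride and carbonate clusters still identify a grain as salty, but phosphate-rich grains lack them and apparently fall off the list. Only about a third of salt-rich spectra are impact-triggered, so pooling can leave phosphate's share nearly three times too small.

From the headers, calculate your own impact-triggered share, f. If all k phosphate spectra are impact-triggered, the probability of that by chance is f^k. If most are, take the binomial tail.

Where the association is strong, recount every subtype among the N impact-triggered salt-rich spectra alone. Report p = count/N with standard error √[p(1−p)/N], or exact binomial limits for small counts. Take subtype ratios from this subset too, and test your conclusions against the pooled phosphate fraction as a low estimate.

The evidence for this loss is thin, so trim impact-triggered spectra just past Na⁺ and see which remain classifiable. The correction will overshoot if phosphate grains trigger on impact more readily.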